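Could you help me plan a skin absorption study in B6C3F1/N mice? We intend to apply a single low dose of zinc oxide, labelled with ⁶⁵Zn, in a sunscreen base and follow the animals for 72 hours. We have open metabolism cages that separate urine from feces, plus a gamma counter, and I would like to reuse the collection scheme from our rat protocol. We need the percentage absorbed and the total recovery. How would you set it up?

Your rat collection scheme will do. The time to worry about carrying one over to mice is when the label is carbon-14. Mice can exhale several percent of a nonvolatile, ring-labelled compound's dose as CO₂ even when rats exhale almost none, and open cages then give a low absorption figure. You are counting zinc, however. Neither metabolism nor breakdown on the skin turns zinc into a gas, so your label stays in material you can collect from the animal and its cage.

1. Acclimate the mice singly in the cages, and clip their backs the day before dosing. Exclude any with nicked skin.
2. Count weighed portions of the formulation to establish its activity, and keep some as counting standards.
3. Spread the dose over a marked area and fit a guard to prevent grooming. Subtract whatever remains on the applicator to get the applied dose.
4. Collect urine and feces at 24, 48 and 72 hours, rinsing the cage each time and keeping the rinse.
5. At termination, remove the guard, wash the site and excise it. Use clean instruments to collect blood, organs, gut contents and the remaining carcass.
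6. Count the samples alongside the standards in matching geometry, correcting for background and decay.

Calculate the percentage absorbed as 100 × (activity in urine, cage rinses, feces, blood, organs, gut contents and carcass) ÷ applied activity. The carcass matters because the body retains much of the zinc it takes up. List the dose-site skin on its own, and treat the washes and guard as unabsorbed dose. Adding all three categories gives total recovery.

Go ahead with the 72-hour study in the open cages you already have.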